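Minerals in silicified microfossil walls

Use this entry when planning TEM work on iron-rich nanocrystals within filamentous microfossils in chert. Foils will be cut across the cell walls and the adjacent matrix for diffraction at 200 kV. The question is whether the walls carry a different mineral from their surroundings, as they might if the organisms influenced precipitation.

Indexing straight away could produce a false wall mineral out of quartz reflections and double-diffraction spots. In one chert at least, the beam reportedly ends quartz interference while greenalite and siderite still diffract. Fossil material needs its own trial.

1. Document walls, organic matter, quartz fabric and iron valence beforehand, because irradiation may alter the evidence permanently.
2. Select an unimportant enclosed grain of each mineral, showing quartz and known spacings at low dose. This protects the best fossils.
3. Record patterns over time at unchanged tilt and flux, trying gradually higher fluxes if needed. Quartz should become a halo while the mineral's own reflections survive, with no changed or added spacings. Losing double-diffraction spots is expected.
4. Where that happens, expose targets similarly and index their later patterns. Elsewhere, take low-dose nanobeam patterns of grains crossing the whole foil, which avoids overlap.
5. Require the 7.2 Å spacing, roughly 23 Å superlattice and matching X-ray composition for greenalite. Analyse grains spanning foils about 70 nm thick to exclude host silicon.
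6. Compare wall and matrix using only these identifications.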